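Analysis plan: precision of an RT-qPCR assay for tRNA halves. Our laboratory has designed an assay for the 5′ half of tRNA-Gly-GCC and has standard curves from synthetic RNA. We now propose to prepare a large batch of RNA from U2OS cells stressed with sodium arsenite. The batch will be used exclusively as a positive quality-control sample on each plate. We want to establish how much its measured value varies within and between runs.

We will use arsenite as proposed. The choice would need revisiting if we meant to conclude that oxidation had generated the halves, because arsenite-induced cleavage survives the antioxidant N-acetylcysteine. Such a project would use 100 µM menadione for 2 hours, a response that N-acetylcysteine eliminates. Menadione both liberates RNases from RNH1 and oxidatively inhibits the RTCB ligase, whereas arsenite only liberates the RNases and hydrogen peroxide only inhibits the ligase.

Our batch is a quality-control material. It must contain a stable, measurable amount of the target, and the cause of cleavage has no bearing on that. Antioxidant arms and mechanistic assays are therefore unnecessary.

The work will proceed in six steps.

1. We will expose a pilot culture to 500 µM sodium arsenite for 2 hours and extract RNA from it and from a vehicle control.
2. The analyst will confirm induced 5′ tRNA-Gly-GCC halves by northern blot, since responses to these stressors have not been uniform across laboratories. A modest band is acceptable, as only around 1–2% of tRNA is expected to be cut.
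3. We will scale up the treatment, pool the RNA, and store single-use aliquots at −80 °C.
4. Because intact tRNA will be in large excess, we will assay gel-purified full-length and half-sized fractions separately to check that the signal comes from halves.
5. We will measure three independently processed aliquots on each of five days, including a standard curve, a no-template control and a control without reverse transcriptase each time.
6. We will estimate within-run and between-run variance by one-way analysis of variance on calculated copy numbers, with day as a random factor. Each coefficient of variation will be 100 times the corresponding standard deviation divided by the overall mean.

The report will give these precision estimates and describe the material as RNA from arsenite-treated U2OS cells.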